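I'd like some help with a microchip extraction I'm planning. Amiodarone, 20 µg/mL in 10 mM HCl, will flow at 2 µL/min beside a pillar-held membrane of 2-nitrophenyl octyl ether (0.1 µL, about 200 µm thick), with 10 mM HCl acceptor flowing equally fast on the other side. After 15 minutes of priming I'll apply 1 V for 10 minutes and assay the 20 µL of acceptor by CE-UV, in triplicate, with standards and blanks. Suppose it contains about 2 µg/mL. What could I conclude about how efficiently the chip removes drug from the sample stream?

With equal flows, 400 ng enters during the extraction and 40 ng reaches the acceptor, so recovery is 10%. That equals removal only if nothing accumulates along the way.

The membrane is a solvent as well as a barrier, and amiodarone is so lipophilic that even its protonated form can enter it, with chloride as a partner, and be reluctant to leave. Is 0.1 µL too little to matter? Holding the missing 360 ng would take 3.6 mg/mL, roughly 6 mM or 180 times the feed concentration. That is plausible for this drug, and just 40 ng retained would make removal double the recovery. Priming supplies another 600 ng, but I can't assume that this fills the membrane, and applying the voltage changes the partitioning anyway.

The tubing and chip walls may also take up this surface-active cation, even in acid. Losing tens of nanograms there is credible, and neither blanks nor directly injected standards would reveal it.

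I could conclude only that about 10% was delivered to the acceptor. Removal from the sample is probably considerably higher, with much of the drug staying in the membrane, but this measurement can't give the figure. I would assay the feed at the chip inlet and the sample outflow, at both 0 and 1 V, calculating removal as one minus outlet over inlet concentration. Then I would recover the membrane with an organic solvent rinse and assay it, including the priming period in the mass balance.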